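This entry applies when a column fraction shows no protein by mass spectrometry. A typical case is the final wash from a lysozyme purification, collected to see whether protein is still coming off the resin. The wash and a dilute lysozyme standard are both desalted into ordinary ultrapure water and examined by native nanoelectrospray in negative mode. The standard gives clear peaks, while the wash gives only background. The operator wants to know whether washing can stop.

1. Check the solvent, because D₂O can almost abolish negative-ion protein signals, apparently through sodium adduction, while leaving RNA visible. Deuterated samples call for a matched H₂O run and possibly finer emitters. These samples are in ordinary water, so proceed normally.
2. Confirm that the standard is at or below your acceptable carryover concentration, because a blank spectrum only sets an upper limit.
3. Check that both sprays were stable, because a blocked tip also gives no peaks.
4. Record lysozyme as undetected and stop washing, since the standard shows that it would have been seen.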